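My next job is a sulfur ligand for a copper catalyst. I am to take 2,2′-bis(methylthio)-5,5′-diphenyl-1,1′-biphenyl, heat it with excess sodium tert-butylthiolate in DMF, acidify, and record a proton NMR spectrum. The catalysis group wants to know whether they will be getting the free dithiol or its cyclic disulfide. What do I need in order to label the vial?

I need a sulfur count first. The analogue with corannulyl groups in place of my phenyls loses one sulfur with this reagent in DMF at 160 °C, giving mainly the dibenzothiophene after an HCl quench. Whether the phenyl compound does likewise is unsettled, so I have three candidates to consider.

My usual NMR reading won't separate them. All three lack the SMe singlet and have the same symmetry and coupling pattern, and both the disulfide and the dibenzothiophene lack SH signals.

I'll run a small portion, quench it, and get a high-resolution mass spectrum. A loss of 28.031 from the starting mass means dithiol, 30.047 means disulfide, and 62.019 means dibenzothiophene. I'll also take the NMR spectrum of the isolated solid, so that I'm not assigning it from what could be a fragment ion.

If a sulfur has gone, less heat or less time is my first experiment, though neither is a proven cure. The catalysis group gets the vial once I have shown that its contents have two sulfurs.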